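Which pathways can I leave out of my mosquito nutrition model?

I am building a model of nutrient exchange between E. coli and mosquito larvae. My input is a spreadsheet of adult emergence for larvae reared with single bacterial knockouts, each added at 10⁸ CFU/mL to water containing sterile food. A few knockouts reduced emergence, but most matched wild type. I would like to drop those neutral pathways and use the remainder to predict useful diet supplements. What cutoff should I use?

Emergence figures like yours come from growing bacteria in rich broth and giving them to larvae that digest them. At 10⁸ CFU/mL, that initial biomass probably supplies nutrients the mutant cannot provide on the larval diet. An important knockout can therefore match wild type exactly, and no cutoff will recover it. Pruning now could remove the very pathways your supplement predictions need.

Mark the neutral pathways as unresolved and get new inputs:

1. Check that wild type reliably supports development from 10³ CFU/mL, raising the dose only as needed. The best density is not established, and masking is documented for very few mutants.
2. Rerun every strain, including the neutral ones, from washed cells at that dose with equal food. Keep 10⁸ as a rescue comparison.
3. Measure CFU in water over time and in washed larvae through the fourth instar.

Retain pathways whose loss impairs development despite normal counts, and confirm them by complementation. Retest poorly growing strains at intermediate doses. Strains unable to multiply in the water stay unresolved. Consider dropping only pathways whose mutants perform normally from the low start.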